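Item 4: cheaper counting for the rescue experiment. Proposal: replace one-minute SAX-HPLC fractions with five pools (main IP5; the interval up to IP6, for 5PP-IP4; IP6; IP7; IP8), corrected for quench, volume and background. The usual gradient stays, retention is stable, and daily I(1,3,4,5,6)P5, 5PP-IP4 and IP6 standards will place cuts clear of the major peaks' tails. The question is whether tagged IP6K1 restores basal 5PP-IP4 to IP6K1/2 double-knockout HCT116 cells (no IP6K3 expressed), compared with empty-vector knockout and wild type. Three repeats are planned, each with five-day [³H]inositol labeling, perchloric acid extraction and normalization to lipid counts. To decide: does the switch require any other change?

Stable retention and daily standards make misplaced cuts unlikely, and keeping the cuts clear of the major tails deals with spillover from IP5 and IP6. Quench and volume corrections cover the differences in salt and size among pools. Five days of labeling and lipid normalization should make the lines comparable, while any acid loss during extraction is unaffected by how fractions are counted.

The weak point is equating everything between main IP5 and IP6 with 5PP-IP4. The I(1,3,4,5,6)P5 standard marks only the dominant IP5 isomer. Mammalian cells also contain minor isomers, some of which elute later on SAX and can fall within that interval. They incorporate the same label, and because basal 5PP-IP4 is scarce, they could contribute as many counts as it does or more. One-minute fractions can show neighboring peaks or shoulders, whereas a pool reports only their sum. None of the three standards would reveal the problem.

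The empty-vector knockout might seem to supply the necessary subtraction, since it should make essentially no 5PP-IP4. That works only if the other compounds are equally abundant in all three lines. Removing or overexpressing an inositol phosphate kinase can shift neighboring metabolites, and a knockout clone may differ from wild type for unrelated reasons. A rise in the pool could then be mistaken for rescue. Even a constant contribution would leave a small real signal to be estimated from the difference between larger totals, with only three repeats. Checking one wild-type profile beforehand would not establish what the rescued cells contain.

The switch needs one change: keep one-minute fractions across the interval between main IP5 and IP6 in every sample, and quantify 5PP-IP4 as the peak that matches its daily standard, above the local baseline. Pool main IP5, IP6, IP7 and IP8 as proposed. This retains much of the saving while preserving resolution in the one region that answers the rescue question.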